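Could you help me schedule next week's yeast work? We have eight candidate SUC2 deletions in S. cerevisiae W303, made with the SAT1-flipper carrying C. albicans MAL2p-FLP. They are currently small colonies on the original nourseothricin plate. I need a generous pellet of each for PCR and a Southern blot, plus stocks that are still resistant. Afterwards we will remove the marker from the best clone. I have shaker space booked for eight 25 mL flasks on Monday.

Release Monday's booking and pour plates. With this cassette integrated, your yeast will grow inefficiently in nourseothricin broth, and even correct clones may give meagre pellets. Drug-free flasks risk a mixture of marked and unmarked cells, since the MAL2 promoter allows some FLP expression on glucose.

On Monday, streak the candidates beside untransformed W303 on YPD agar containing 10 or 75 µg/mL nourseothricin, and incubate at 28–30 °C. Both levels support propagation, whereas you cannot assume that the standard natMX dose of 100 µg/mL will.

On Wednesday or Thursday, choose a level at which the transformants are healthy and the parent fails. From one colony per clone, make 2 × 2 cm patches on fresh plates at that level. Lay down several each, because the blot needs plenty of DNA.

One or two days later, harvest with a loop. Put cells straight into 15% glycerol and store at −80 °C, labelled for revival on selective agar. Suspend the rest in water. Before pelleting for DNA, dilute a sample and spread equal volumes on selective and plain YPD. Dividing the first colony count by the second estimates the fraction retaining the cassette.

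Test the DNA for both junctions, and run a flanking PCR too. Junction bands persist in a mixture, whereas a short flanking product exposes excision.

To remove the marker, give your chosen clone a night in drug-free YP-maltose at 28 °C, followed by three days on YP-maltose agar. Find colonies that grow on YPD but fail with 10 µg/mL nourseothricin, and confirm them by PCR.

Treat these days as estimates. The shortfall in broth has been described without measurements, so I cannot promise that a lower dose would rescue your flasks. Should liquid prove essential, use a short culture in plain YPD and repeat the retention count on it.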